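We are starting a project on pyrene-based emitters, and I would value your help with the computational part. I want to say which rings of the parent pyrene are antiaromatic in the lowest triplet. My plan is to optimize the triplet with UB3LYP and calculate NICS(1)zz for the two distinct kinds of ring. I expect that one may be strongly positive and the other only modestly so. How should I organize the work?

The most useful addition is a UHF calculation beside each UB3LYP one. In the vertical triplets of naphthalene and anthracene, UB3LYP gives NICS(1)zz about 10–30 ppm more positive than full π-space CASSCF, even when ⟨S²⟩ is close to 2. Anthracene's outer rings consequently change label, which a lone UB3LYP run would never reveal. That gap may not transfer to pyrene or to a relaxed triplet, so treat it as a risk and test for it.

1. Optimize the triplet as planned, then fix that geometry and one basis for all the shielding jobs. Put a probe 1 Å above each distinct ring centre, with z perpendicular to the ring.
2. Run UB3LYP-GIAO and UHF-GIAO. Take the negative of each probe's zz shielding, and tabulate both results for every ring, including the strongly positive one.
3. Where the two clearly agree in sign, keep the label, even if the magnitudes differ. Where the signs are opposite or either value is near zero, report the label as method-dependent.
4. Look at isotropic NICS(1) for any borderline ring. It may read differently, and agreement with the zz index from the same job would not validate the method.
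5. For a method-dependent ring, add state-optimized full π-space CASSCF-GIAO if you can afford it. Match the geometry and basis, and use only the orbital contribution to the shielding. Pyrene needs 16 electrons in 16 orbitals, which is considerably more expensive than anthracene's active space.
6. Present CASSCF as a third opinion. It omits dynamic correlation, and a disagreement with UB3LYP doesn't identify the better value. Don't estimate it by subtracting a fixed amount or averaging your pair, because the gap varies by ring and the pair doesn't always bracket it.

If CASSCF is too costly, publish the two values you have, and call antiaromatic only those rings that are clearly positive in both.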